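Labelling detects only those parts of a molecule that are left open to it. Surface biotinylation, for example, tags lysines outside the cell. It largely misses mouse TMC1 even when that protein is at the surface and producing currents, probably because its lysines hug the membrane or pair with opposite charges.

Similarly, a point mutant of a bacterial surface protein can be invisible on fixed cells while the same antibody detects it unfolded on a blot. Export is normal, but its shape has probably changed. Each protein seems not to have reached a place where it actually resides.

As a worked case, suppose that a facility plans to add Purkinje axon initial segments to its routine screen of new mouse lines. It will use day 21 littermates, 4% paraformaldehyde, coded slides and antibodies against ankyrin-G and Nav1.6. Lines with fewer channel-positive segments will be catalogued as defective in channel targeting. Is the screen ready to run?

The screen likewise equates an unlabelled destination with failed delivery. The destination is now the initial segment, and the probable obstruction is fixation, compounded by any weakness in the antibody. Mutants may be undercounted more than controls, which coding cannot prevent, so lines with normal targeting could be misclassified.

The plan needs a confirmation stage. An apparent deficit after paraformaldehyde can give way to almost universal staining in both genotypes with glyoxal and a better antibody. Before recording even reduced Nav1.6, perfuse further mice with 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and postfix overnight. Restain with an antibody that detects nearly all control segments. Count within Kv1.2-positive pinceaux, the terminals surrounding these segments, because ankyrin-G is hard to interpret in the crowded granule layer.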